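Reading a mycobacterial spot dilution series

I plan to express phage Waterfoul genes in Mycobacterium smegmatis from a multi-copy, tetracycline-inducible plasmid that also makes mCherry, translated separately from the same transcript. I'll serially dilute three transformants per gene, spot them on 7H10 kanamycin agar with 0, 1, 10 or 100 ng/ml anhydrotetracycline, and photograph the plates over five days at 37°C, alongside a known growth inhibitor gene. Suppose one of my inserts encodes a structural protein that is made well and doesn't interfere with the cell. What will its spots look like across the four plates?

Let's start with what the camera sees. Colony number tells us how many cells can found a colony, colony size tells us how fast they grow, and pink colour tells us that the transcript is being made. So what would we see with no phage protein at all? We would still have kanamycin, inducer and mCherry, and either of the last two might slow growth and make a harmless gene look toxic.

Anhydrotetracycline is a tetracycline relative, but it triggers the repressor at concentrations well below those that inhibit growth, and 100 ng/ml is a routine dose for M. smegmatis. Making mCherry costs something too. However, to cost us a tenfold dilution step, that burden would have to stop most cells from forming a visible colony in five days. Fluorescent mycobacteria normally grow well, so we would expect at most slightly smaller colonies. An mCherry-only plasmid would show us that baseline.

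Could colour mislead us? Because mCherry is translated separately, pink confirms induction without proving that the phage protein accumulates. That matters for an unknown gene, but here we have assumed that it is made well.

So we expect all three transformants to grow out to the same dilution on all four plates, with confluent spots thinning to single colonies of similar size. They should be the usual cream at 0 ng/ml, show little or no colour at 1, perhaps turn faintly pink at 10, and be clearly pink at 100, deepening over the five days. Meanwhile, the inhibitor control should lose growth as inducer rises.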